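Laboratory solids offer so many weak footholds that they can capture molecules nobody meant them to touch.

Marine biologists who stain microbes for protein synthesis get a brighter background if they first embed them in agarose, possibly because dye lodges in it. Dim cells disappear, and the community looks sleepier than it is.

RNA researchers use nitrocellulose to keep only RNA that is crosslinked to protein. Certain brands keep free RNA too, swelling the signal. Nobody knows why, but the pattern is shared: the support contributes to the result.

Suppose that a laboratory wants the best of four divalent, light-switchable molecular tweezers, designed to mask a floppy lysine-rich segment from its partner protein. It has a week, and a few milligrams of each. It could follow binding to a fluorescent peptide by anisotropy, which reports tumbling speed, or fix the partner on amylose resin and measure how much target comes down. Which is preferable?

Resin introduces another surface that might compete for scarce molecules. It corresponds to the gel or membrane, and the tweezer to the stray dye or RNA. A captured inhibitor would look weak and be discarded.

Such tweezers are known to bind glutathione Sepharose. For amylose this is only a suspicion, testable by checking bait-free resin for lasting colour and compound-dependent target retention. Anisotropy avoids resin altogether. Mix 50 nM peptide with 20 µM compound first, since established complexes may resist displacement. Then titrate the partner, and keep the compound that most reproducibly raises the apparent dissociation constant.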